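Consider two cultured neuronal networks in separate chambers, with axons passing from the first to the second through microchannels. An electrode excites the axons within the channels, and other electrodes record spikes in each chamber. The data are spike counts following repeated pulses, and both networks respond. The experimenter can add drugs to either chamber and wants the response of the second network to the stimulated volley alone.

Choose a silencer that acts on synapses and spares axons, namely CPP plus CNQX at 50 µM each in the first chamber. The reason follows from the routes a pulse takes.

Let V be the direct forward volley. Spikes also run backward, excite neighbors through glutamatergic synapses, and launch a burst that supplies extra input E. The measured response is R = f(V + E), where f includes the second network's recurrent activity. We want f(V).

V requires excitable axons, whereas E requires both excitable axons and upstream synapses. Tetrodotoxin attacks the shared requirement, so if it enters the channels, R falls toward f(0). Calculated counterflow cannot be trusted to prevent this. Receptor antagonists attack only the requirement peculiar to E, leaving approximately f(V) even if they seep into the channels.

To protect f, raise the second chamber's fluid by 2 mm, giving ΔP = ρgΔh ≈ 20 Pa. After 20 minutes, measure R over 10–300 ms and compare it with untreated and sham values.

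The argument assumes glutamate drives the first network, so confirm that its evoked bursts actually stop.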